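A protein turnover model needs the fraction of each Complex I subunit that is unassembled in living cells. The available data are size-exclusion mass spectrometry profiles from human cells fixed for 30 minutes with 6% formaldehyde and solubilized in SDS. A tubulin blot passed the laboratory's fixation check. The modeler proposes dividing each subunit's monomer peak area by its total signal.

Let a be the assembled fraction and p the probability that an assembled subunit becomes covalently tethered. SDS frees everything untethered, so the monomer fraction is

m = (1 − a) + a(1 − p) = 1 − ap.

Thus m measures the unassembled pool only when p approaches one. For matrix-facing Complex I, expect mostly monomers despite heavy fixation, probably because p is small. Tubulin reports only on cytosolic linking. Evidence elsewhere in the matrix is sparse, so compare fixed and native profiles for each compartment, and estimate this pool from native data.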